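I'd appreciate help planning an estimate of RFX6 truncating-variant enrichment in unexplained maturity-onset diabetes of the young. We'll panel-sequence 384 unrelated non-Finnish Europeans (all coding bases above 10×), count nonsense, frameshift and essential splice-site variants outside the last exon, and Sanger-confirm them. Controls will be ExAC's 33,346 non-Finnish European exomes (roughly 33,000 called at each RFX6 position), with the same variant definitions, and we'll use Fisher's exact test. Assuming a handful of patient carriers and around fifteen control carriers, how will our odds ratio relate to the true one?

The odds ratio depends on truncating variants being counted with similar efficiency in both groups. Capture baits and amplification can leave exons poorly represented, and missed control carriers would inflate the enrichment. Here, however, roughly 33,000 of 33,346 controls are called at each position, or about 99%, and patients are covered throughout. Missing calls therefore contribute a bias of about 1%, which using the called denominator largely removes.

Alignment, filtering and confirmation also differ. Exome pipelines can miss frameshift indels at covered sites, while unconfirmed control calls can include artefacts that Sanger sequencing would remove from patients. These errors act in opposite directions, although they need not cancel. Five carriers among 384 patients against fifteen among 33,000 controls gives an odds ratio near 29. Even if a fifth of control carriers were missed, the corrected value would be about 23. Erasing the enrichment would require overlooking more than 400 carriers, which is implausible at this coverage.

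Ancestry could matter if one founder allele supplied most patient carriers. Excluding Finns and relatives limits that risk, and recurrence of a single allele would be obvious in the results.

The estimate should therefore approximate the true odds ratio for unexplained MODY relative to the general population, with technical bias small beside counting uncertainty. For the illustrative counts, the 95% interval would be roughly 8 to 85, and Fisher's test would be highly significant. The design can establish strong enrichment while fixing its size only to within about threefold.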